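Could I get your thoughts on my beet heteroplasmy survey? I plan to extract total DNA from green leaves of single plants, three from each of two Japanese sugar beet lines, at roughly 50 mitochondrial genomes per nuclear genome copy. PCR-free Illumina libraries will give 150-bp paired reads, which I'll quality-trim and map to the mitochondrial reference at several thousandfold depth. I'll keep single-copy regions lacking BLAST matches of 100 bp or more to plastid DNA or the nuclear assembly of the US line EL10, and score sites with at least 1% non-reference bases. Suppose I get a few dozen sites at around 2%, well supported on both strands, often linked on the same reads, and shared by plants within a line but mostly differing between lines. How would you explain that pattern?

Let's put the copy numbers on the board first. We have about 50 mitochondrial genomes per nuclear genome copy, so one homozygous nuclear insertion of mitochondrial DNA supplies about one read in 51 over the matching region. That is 2%, just where our sites sit.

We filtered for such insertions, but against EL10, and our plants are Japanese lines. The filter only removes insertions represented in that assembly. These insertions vary within plant species, so any that our lines carry and EL10 lacks will pass straight through. A few diverged fragments totalling several kilobases could plausibly supply dozens of sites. Their differences would be linked on reads, appear on both strands, be shared within a line and differ between lines.

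Could sequencing error do it? At several thousandfold depth, 2% means many tens of reads, and systematic errors should recur in both lines, so that fits poorly. True heteroplasmy could be maternally shared and linked, but we would expect its frequency to drift among plants, with no reason to settle at the nuclear ratio.

So we should read these sites as most likely coming from line-specific nuclear copies of mitochondrial DNA, and avoid reporting them as heteroplasmy. To confirm, we can look for mates or long reads joining the variant haplotypes to nuclear sequence, and sequence purified mitochondria, where the variants should fall sharply. In reciprocal crosses, nuclear copies would also pass through pollen, appearing at roughly 1% in the progeny.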